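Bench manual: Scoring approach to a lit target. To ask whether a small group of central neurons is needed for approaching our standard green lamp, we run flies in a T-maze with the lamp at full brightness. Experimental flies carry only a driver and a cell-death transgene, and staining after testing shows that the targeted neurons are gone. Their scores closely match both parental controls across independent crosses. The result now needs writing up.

1. Identify what removes the neurons' function. When light drives an opsin, a behavioral effect can show up at low intensity and disappear at high intensity, so a null calls for dimmer trials with matched controls. These flies have lost the cells genetically. The lamp is only the target, and its brightness does not set the strength of the manipulation. Proceed with the ordinary comparison.
2. File the staining images with the scores, because they establish that the manipulation worked.
3. Subtract each parental mean from the experimental mean and calculate confidence intervals. Count each independently tested group as one replicate, since flies sharing a maze can influence each other.
4. Compare the intervals with the smallest difference you decided beforehand would matter. A nonsignificant test alone could simply reflect noisy data.
5. Confirm normal walking, so that the scores reflect choice.
6. If the intervals exclude meaningful differences, state that the neurons are not required for approaching this lamp under these conditions. That answers the question asked, and no brightness series is needed.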